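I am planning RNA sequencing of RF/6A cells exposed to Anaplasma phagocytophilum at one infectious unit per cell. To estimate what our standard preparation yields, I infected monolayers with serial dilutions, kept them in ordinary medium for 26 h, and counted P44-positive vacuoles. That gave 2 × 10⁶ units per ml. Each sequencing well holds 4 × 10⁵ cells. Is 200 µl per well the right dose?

Repeat the titration with chloramphenicol added at 16 h before you settle on a volume. From about 18 h, vacuoles expel their bacteria, so your plate had lost primary vacuoles and acquired secondary ones. The net undercount can be around fourfold, meaning that 200 µl could deliver several times your intended dose. That estimate comes from one strain and cannot serve as a correction factor.

Centrifuge duplicate twofold dilutions of a fresh preparation onto confluent cells for 3 min at 1,000 × g. Wash twice after an hour and feed with antibiotic-free medium. At 16 h, add the drug to 34 µg/ml to halt release, and leave it until methanol fixation at 24 h. Average DAPI- and P44-positive vacuoles over four 40× fields, each holding fewer than 50. They should look full and lie beside the nucleus.

Your titer is that average × (well area ÷ field area) × fold dilution ÷ inoculum ml. The dose in ml is then 4 × 10⁵ divided by the titer.

Infectivity halves in about an hour in warm medium, so prepare bacteria identically on the day and titer them in parallel to confirm the delivered dose. Keep the sequencing wells free of drug.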